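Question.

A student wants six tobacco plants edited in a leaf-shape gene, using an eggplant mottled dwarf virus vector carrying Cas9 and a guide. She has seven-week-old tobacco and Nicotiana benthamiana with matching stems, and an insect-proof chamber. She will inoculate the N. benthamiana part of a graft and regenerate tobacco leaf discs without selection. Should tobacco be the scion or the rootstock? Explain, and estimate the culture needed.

Model answer. The choice concerns which way cargo should travel between a donor and a recipient. It is tempting to settle such questions from the direction of bulk flow, but flow describes only arrival. An agent that multiplies must also spread through the receiving tissue, so the best importer need not end up the best supplied.

Here, source-sink reasoning favours a tobacco scion, since a growing shoot imports phloem sap. Following it would sacrifice roughly two thirds of the attainable editing and might get a sound guide blamed. Tobacco rootstocks show about three times as much editing, probably because they become more extensively infected. This is an observed property of the system, on limited evidence, and could not be deduced from phloem physiology.

She should decapitate the tobacco, keep several leaves with their buds, and insert an N. benthamiana wedge. After seven days of healing at 27°C and 80% humidity, she should inoculate two scion leaves. About five weeks later she can sequence young, symptomatic rootstock leaves and culture the best.

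The edited fraction of regenerants will be only about half the leaf frequency, apparently because infected cells regenerate poorly. If leaves read 50%, six edited plants require about 24 regenerants on average, so she should raise around 35.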